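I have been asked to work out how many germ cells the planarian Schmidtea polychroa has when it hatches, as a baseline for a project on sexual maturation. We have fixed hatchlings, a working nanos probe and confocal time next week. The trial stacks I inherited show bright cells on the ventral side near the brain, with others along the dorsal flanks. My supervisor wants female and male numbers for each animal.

First I need to establish whether those bright cells are all germ cells. In newly hatched sexual S. mediterranea, roughly 60% of anteroventral nanos-positive cells lack piwi-1 and are probably somatic. There, nanos alone inflates female counts about 2.5-fold, although male counts hold. That evidence is limited and comes from another species, so I cannot borrow the correction. I have to measure the overlap here.

I will stain for this species' nanos and piwi-1 in separate channels, with DAPI. I need both because piwi-1 also labels neoblasts. Leaving out the eyes, I will count nuclei surrounded by both signals in single optical sections, keeping anteroventral and dorsolateral totals apart. Cells with only nanos get their own column.

Could klf4l do instead? It misses nearly half the female germ cells in S. mediterranea hatchlings, so I have no reason to trust it for a total.

Before excluding anything, I will check that neoblasts at the same depth stain clearly. If the dorsolateral cells also lack piwi-1, I should suspect my staining first.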